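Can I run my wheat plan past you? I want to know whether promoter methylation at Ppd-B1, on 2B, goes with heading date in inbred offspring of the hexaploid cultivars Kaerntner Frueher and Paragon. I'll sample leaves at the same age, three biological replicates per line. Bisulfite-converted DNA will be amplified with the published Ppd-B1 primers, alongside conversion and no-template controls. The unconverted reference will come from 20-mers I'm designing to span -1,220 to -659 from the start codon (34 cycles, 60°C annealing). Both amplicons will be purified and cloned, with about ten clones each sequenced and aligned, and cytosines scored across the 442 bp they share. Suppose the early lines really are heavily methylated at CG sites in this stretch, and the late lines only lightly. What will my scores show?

Bisulfite converts unmethylated cytosine to uracil, but it also fragments DNA and can miss poorly denatured stretches. Fragmentation mainly costs yield at this amplicon size, while incomplete conversion would have to be extensive to make lightly methylated lines look heavily methylated, and the conversion control would reveal that.

PCR erases methyl marks, but by then the information is stored as C versus T. Purification preserves that sequence, and any methylation added by the cloning host is invisible to sequencing. Polymerase errors over 34 cycles should affect only scattered bases in individual clones.

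The new 20-mers could also amplify the 2A and 2D copies. However, they supply only the reference, while the methylation calls come from the published Ppd-B1 primers. Cloning separates the molecules, and homoeologous promoters should be recognizable by their substitutions and indels when aligned to the known 2B sequence. To erase the contrast, a wrong reference would have to go unnoticed and misplace most CG sites, which is unlikely and would affect both groups.

The scores should therefore show mostly retained C at CG sites in early lines and mostly T in late lines across the shared 442 bp. Ten clones give coarse percentages, but readily resolve a heavy versus light difference, so the association with heading date should be visible.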